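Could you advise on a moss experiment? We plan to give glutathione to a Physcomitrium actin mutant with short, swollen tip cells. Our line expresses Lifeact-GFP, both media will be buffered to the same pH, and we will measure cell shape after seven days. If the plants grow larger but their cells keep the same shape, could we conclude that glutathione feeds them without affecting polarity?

Acidification by glutathione is the usual objection, but your matched buffers cover that.

I would look instead at the probe bound to the growth machinery in both groups. Anything applied to make a measurement can also act on the cells and flatten a real difference. Electrical pacing of cultured heart cells, for instance, can hide genetic differences in beat duration, probably by overriding their natural starting voltages.

Lifeact can partly correct an actin mutant's shape in fission yeast. I can only suspect this in moss, but your controls might already be partly rescued, and you would then wrongly credit nutrition alone. Remaining swelling would not clear the reporter.

Before interpreting unchanged shape, measure wild type and mutant with and without Lifeact, each with and without glutathione, using a wall stain. If the tag alters baseline or response, rely on untagged plants. Then, if feasible, delete a glutathione-degrading enzyme and test twofold dilutions, including untreated double mutants. Needing more supplement would favour nutrition, whereas stronger rescue would suggest that the intact molecule acts.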